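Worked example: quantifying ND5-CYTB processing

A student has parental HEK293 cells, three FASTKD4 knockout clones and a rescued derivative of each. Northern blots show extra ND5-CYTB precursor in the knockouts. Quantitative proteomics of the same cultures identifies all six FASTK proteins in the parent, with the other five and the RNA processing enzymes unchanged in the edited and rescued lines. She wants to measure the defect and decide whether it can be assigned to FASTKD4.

A single knockout can mislead when the starting cells lack the target or one of its relatives, or when the edit shifts another member up or down. Unedited HAP1 cells can lack FASTKD2, for instance, although not every laboratory finds this and you should check whichever stock you use. Here the proteomics shows a complete family in the student's own parent and no secondary changes. The ordinary analysis therefore applies.

1. Confirm the edit in each clone by sequencing, and use the existing protein data to verify that FASTKD4 is lost in the knockouts and restored in the rescues.

2. Prepare RNA from at least three independent cultures of each line, harvested at similar density. Run parent, knockout and rescue on the same membrane so that transfer and exposure are comparable.

3. Probe for ND5 and CYTB. Quantify precursor and mature bands within the detector's linear range, subtract background, and normalize to a loading control such as 18S rRNA.

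4. For each probe, calculate the unprocessed fraction as precursor / (precursor + mature). Report the two band intensities as well, because faster decay of mature RNA also raises this fraction.

5. Compare each clone with the parent and its own rescue. A defect that appears in all clones and reverses on rescue is unlikely to come from an off-target edit or clonal variation.

6. Measure mitochondrial translation before extending the conclusion to protein output. ND5 synthesis can continue normally with very little mature mRNA.

If the clones agree and rescue corrects the defect, the student should attribute it to loss of FASTKD4 in these cells. She needs no second cell line or added paralog to make that claim.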